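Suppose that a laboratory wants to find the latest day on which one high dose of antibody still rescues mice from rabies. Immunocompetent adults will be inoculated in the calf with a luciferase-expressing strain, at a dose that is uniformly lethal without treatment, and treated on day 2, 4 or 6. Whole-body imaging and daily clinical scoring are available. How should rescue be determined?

Spontaneous survival would ordinarily be the first objection, but the uniformly lethal challenge removes it. The harder matter is that a transient measure is being credited with a permanent result. Blocking the spread of a self-renewing agent need not eliminate its source, and the process can restart unless a longer-lived defence has developed.

In this case the source is virus in the leg or nervous system, and the longer-lived defence is the mouse's immune response. Defining rescue as outliving the controls would count delayed cases as saved, and could make the treatment window seem wider than it is.

Single-dose antibody may only postpone rabies, even in immunocompetent mice whose early scans are clear. Rebound can follow dosing by two to three weeks, and death can follow infection by more than two months. Because laboratories obtain differing results, the investigator should check for both.

Define rescue as survival without disease over months, with four being a reasonable choice. Image calf, spine and brain throughout, and include treated mice lacking adaptive immunity to show the delay that antibody provides without it. Assay survivors by quantitative RT-PCR, since imaging can miss fewer than roughly 10,000 transcripts per microgram of brain RNA. Expect earlier treatment to do better, but, given slender evidence of a reversal, read the window from each dosing day's own long-term survival.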